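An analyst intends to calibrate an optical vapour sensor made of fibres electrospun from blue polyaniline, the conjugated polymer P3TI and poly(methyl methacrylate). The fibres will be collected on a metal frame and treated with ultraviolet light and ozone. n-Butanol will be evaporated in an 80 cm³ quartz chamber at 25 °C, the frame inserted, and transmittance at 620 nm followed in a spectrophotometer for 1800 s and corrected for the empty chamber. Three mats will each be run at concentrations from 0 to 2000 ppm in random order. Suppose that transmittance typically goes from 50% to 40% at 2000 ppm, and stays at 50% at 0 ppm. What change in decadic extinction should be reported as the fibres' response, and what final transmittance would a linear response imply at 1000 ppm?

I'll follow the light first. It crosses the quartz, the vapour and the mat, and anything absorbed or scattered away counts as extinction. Could the butanol itself remove a fifth of the transmitted light? It has no electronic absorption in the visible, and its vibrational overtones near 620 nm are negligible for a dilute vapour over a few centimetres. Drift would need to be similarly large, yet the 0 ppm runs stay at 50%, and the random order keeps slow changes from tracking concentration. Neither is a credible explanation.

Next I'll follow the butanol. At 25 °C, the chamber holds about 3.3 mmol of gas, so 2000 ppm is about 6.5 µmol, or 0.6 µL of liquid. Its partial pressure is about 0.2 kPa, roughly a quarter of saturation, so it can evaporate fully and should not fog the windows. Some may escape as the frame goes in, and some will sorb onto the walls and fibres. A milligram of mat taking up a few percent of its mass would remove only tens of micrograms from about 480. I would label the concentrations as nominal, but proportional losses would change neither the measured response nor the interpolation.

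Butanol that enters the fibres may change their absorption or, through swelling, their scattering. Both are real responses of the mat, and extinction properly includes both.

Decadic extinction is −log₁₀ T, so it rises from 0.301 to 0.398, and I would report an increase of 0.097 at 2000 ppm after 1800 s. A response linear in extinction gives an increase of about 0.048 at 1000 ppm, for a total of 0.349 and a final transmittance of about 44.7%. The intermediate concentrations will show how well that linearity holds.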